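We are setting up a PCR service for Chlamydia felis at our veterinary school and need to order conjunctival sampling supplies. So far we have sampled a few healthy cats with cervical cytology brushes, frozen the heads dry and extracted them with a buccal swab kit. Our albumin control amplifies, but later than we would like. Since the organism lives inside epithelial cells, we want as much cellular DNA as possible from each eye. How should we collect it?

Most people would first try a stiffer brush or a firmer scrape. To see why that falls short, follow the DNA to the tube. If the device touches N cells, detaches a fraction d, retains a fraction r of those and releases a fraction q during extraction, then yield is proportional to N × d × r × q.

Stiffness mainly raises d. A small, soft flocked swab probably fits the conjunctival sac better and may hold and release scant material better. Those explanations are untested, but in healthy cats you can expect roughly five times more host DNA than from a cervical brush, even under anaesthesia. Start with the swab.

Each PCR cycle multiplies DNA by 1 + E, where E is the efficiency from your standard curve. Hence the swab-to-brush yield ratio is (1 + E)^ΔCt, with ΔCt defined as brush Ct minus swab Ct.

The evidence covers few devices, so check yours. Randomise one device to each eye of healthy, uninfected cats and put the mean within-cat ΔCt into that formula. Showing better Chlamydia detection would require infected cats.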